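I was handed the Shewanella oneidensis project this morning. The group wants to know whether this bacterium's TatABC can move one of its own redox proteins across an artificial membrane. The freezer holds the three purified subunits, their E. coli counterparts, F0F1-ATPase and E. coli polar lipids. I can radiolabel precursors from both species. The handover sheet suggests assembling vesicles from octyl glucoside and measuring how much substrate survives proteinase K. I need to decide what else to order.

My first concern is whether a blank gel would mean anything. Even E. coli TatABC is practically silent with only phospholipids and F0F1, because it needs the glycolipid MPIase. I can't count on bottled lipids for that, so purified E. coli MPIase and dioleoylglycerol head my list.

I don't know whether Shewanella shares the requirement. The evidence is from one laboratory, and other organisms are untested. I'll therefore build both species' systems, each with and without MPIase, keeping dioleoylglycerol throughout.

For each build, I'll sonicate 13 mg of lipid at 20 mg/mL in 50 mM HEPES-KOH, pH 7.5, plus 1 mM dithiothreitol. It gets 5% octyl glucoside for 15 minutes on ice, then 200 mg of Bio-Beads SM-2 with stirring for 30 minutes at 4°C. Next come 1 µM F0F1, 100 µg apiece of TatB and TatC, and 500 µg of TatA. After a minimum of three hours mixing in the cold room, I'll separate off the beads and pellet at 170,000 × g for an hour.

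The fusion is what I most need to get right. I want about 5% of each additive against final phospholipid, although that isn't a proven optimum. At four parts proteoliposomes to one part donor liposomes, the donors need 5% ÷ 0.2, or 25%. I'll freeze, thaw and sonicate the mixture three times before extruding through 0.4 µm pores.

Import will run at 37°C for 45 minutes with labeled precursor, ATP and MgSO4 at 1 mM each, and ATP regeneration. Proteinase K follows at 0.5 mg/mL for 20 minutes at 25°C, then trichloroacetic acid. I'll divide protected protein by input, correct for loading, and include uncleaved precursor, since nothing here should remove the signal.

I'll believe a band only if it needs TatABC and F0F1 and is lost with protonophore, detergent during digestion, or a twin-lysine signal. If supplemented E. coli vesicles fail, I'll troubleshoot my preparation. If only Shewanella fails, it may need something I haven't supplied.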